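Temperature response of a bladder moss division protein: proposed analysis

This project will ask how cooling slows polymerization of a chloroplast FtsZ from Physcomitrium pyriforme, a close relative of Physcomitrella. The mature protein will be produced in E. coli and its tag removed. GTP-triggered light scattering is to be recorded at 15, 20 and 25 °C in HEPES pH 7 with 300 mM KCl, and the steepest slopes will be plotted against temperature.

The kinship with Physcomitrella matters here. That moss's FtsZ1-2 and FtsZ2-1, purified from E. coli, aggregate at acidic or neutral pH and higher salt, yet form filaments with GTP at pH 10 and 100 mM KCl. Whether relatives share this is unsettled. If ours does, the slopes would reflect precipitation, so a buffer screen comes first.

1. Provisionally purify in 50 mM glycine-KOH pH 9.5, 100 mM KCl, 1 mM MgCl₂ and 5% glycerol.
2. Exchange 7.5 µM portions into HEPES at pH 7 and 8 and glycine at pH 9 and 10, each with 100 or 300 mM KCl. Hold MgCl₂ at 5 mM and glycerol at 5%. Add a pH 10 portion with 100 mM NaCl instead.
3. Centrifuge without GTP and quantify dissolved protein.
4. Compare scattering with GTP and GDP, confirming filaments by electron microscopy.

We will drop sodium if it reduces assembly, and reconsider the construct if everything fails. If soluble protein assembles only with GTP at pH 7–8, the temperature series will run there. Otherwise we will use low salt and the lowest successful pH.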